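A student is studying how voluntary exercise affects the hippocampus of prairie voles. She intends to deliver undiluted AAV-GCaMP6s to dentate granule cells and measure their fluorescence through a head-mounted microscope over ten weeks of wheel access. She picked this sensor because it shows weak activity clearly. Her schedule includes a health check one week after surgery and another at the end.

The fluorescence comes from a calcium-binding protein that can also disturb the neurons making it.

What could her choice cause? Strong granule cell expression of GCaMP6s, like jGCaMP8s, can give mice generalized seizures. Voles may share this risk.

Would her checks reveal it? Probably not, because seizures typically concentrate in weeks 6–8, then largely subside.

What should she change? She should put safety before sensitivity and use GCaMP6f, which rarely causes them, diluted as far as signals allow. With only limited mouse evidence available, she needs a ten-week vole pilot with weekly EEG.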